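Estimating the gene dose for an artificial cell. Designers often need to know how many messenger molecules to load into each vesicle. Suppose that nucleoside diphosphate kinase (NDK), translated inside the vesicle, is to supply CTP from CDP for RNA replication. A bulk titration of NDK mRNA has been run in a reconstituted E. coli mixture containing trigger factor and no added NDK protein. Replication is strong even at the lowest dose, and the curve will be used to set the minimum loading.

Host NDK in the reagents can supply CTP and make the required dose look too small. Rebuild the mixture without trigger factor, since this nonessential chaperone can retain high NDK activity despite rigorous repurification. Pass the other tagged proteins through two stringent affinity columns, and wash the ribosomes twice with salt and detergent. This advice rests on one laboratory's experience, so verify that replication is low without NDK mRNA and rises with it. Then repeat the titration and set the loading from the new curve, because cleaning can also reduce the protein made per message.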